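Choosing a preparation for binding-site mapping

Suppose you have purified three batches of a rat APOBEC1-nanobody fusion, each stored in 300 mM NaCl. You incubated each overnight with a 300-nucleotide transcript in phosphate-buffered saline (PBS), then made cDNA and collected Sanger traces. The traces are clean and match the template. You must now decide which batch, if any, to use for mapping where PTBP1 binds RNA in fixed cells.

These traces cannot rank the batches, because salt and cooling strongly inhibit the purified fusion. Expect only about 25% editing overnight in low salt at 37 °C, and none visible by Sanger sequencing at 75 mM NaCl or at 25 °C. In PBS, good and dead batches can look identical. Retest before discarding any.

1. Prepare 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, aiming for about 20 mM final NaCl.
2. Sum the salt from all components, calculating each as stock concentration × added volume / reaction volume. Here, 2 µL of protein in 30 µL supplies the entire allowance, so the stock must be concentrated.
3. Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C. Include a no-enzyme control.
4. Calculate T/(C+T) from sense-strand peak heights, especially at unpaired cytosines following A or U. Choose a batch approaching 25%, and treat values below 5–10% as noise.

For mapping, this sensitivity provides a reversible switch.

5. Bind the fusion to antibody-labelled cells and wash away the excess in PBS on ice, which suppresses premature editing. Titrate around 1 µg/mL, since too much or too little reduces specificity.
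6. Rinse twice in cold low-salt buffer, then incubate in that buffer overnight at 37 °C.
7. Because background remains substantial, keep edit clusters shared by three replicates and subtract those in buffer-only controls. Confirm that known PTBP1 motifs are enriched relative to a control lacking primary antibody.

These limits rest on one MBP-tagged fusion and one RNA, and results from other laboratories are mixed. Find your own threshold with reactions at 20, 50, 75 and 150 mM NaCl. Do not extend the limits to other deaminases, cofactor-bound APOBEC1 or fusions expressed in living cells.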